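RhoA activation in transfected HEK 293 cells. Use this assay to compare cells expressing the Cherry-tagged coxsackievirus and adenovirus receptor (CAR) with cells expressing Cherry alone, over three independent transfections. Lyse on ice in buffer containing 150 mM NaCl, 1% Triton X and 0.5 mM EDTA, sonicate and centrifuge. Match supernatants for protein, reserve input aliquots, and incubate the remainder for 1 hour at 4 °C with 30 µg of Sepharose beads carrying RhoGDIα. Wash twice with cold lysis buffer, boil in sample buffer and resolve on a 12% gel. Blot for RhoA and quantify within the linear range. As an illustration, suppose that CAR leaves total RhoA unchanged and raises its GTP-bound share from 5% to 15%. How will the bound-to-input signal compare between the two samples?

Let's imagine that we finish with matched inputs, clean bands and three consistent transfections, yet wrongly conclude that CAR does nothing. Which step would those checks miss? None tests whether the beads distinguish active from inactive RhoA.

An activation assay needs an effector that selects the GTP-bound form. RhoGDIα is instead the protein that holds prenylated RhoA in the cytosol, mainly in its GDP-bound form, although it can also bind the GTP form. Capturing inactive RhoA is its normal job, so this is a large effect.

Let's draw 100 RhoA molecules per sample. Cherry gives us 5 active and 95 inactive, while CAR gives 15 and 85. A GTP-specific bait would give 15/5, a threefold rise. A bait binding both equally gives 100/100, and one binding only the GDP form gives 85/95, or about 0.9. Even a twofold rise would require roughly a twentyfold preference for the GTP form, which RhoGDIα does not have.

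Working back another step, our buffer contains EDTA and no added magnesium. Magnesium holds the nucleotide in RhoA, so chelating it encourages nucleotide loss and exchange. Cold slows this, but over an hour it could erode the original difference, bringing the samples closer still.

We should therefore expect nearly the same bound-to-input signal in both samples, with CAR at roughly 0.9–1.0 times Cherry, despite the true threefold activation. To see that activation, we should use GST–rhotekin Rho-binding domain beads, lyse quickly in cold buffer with about 5–10 mM MgCl₂, and confirm selectivity with GTPγS-loaded and GDP-loaded lysates.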